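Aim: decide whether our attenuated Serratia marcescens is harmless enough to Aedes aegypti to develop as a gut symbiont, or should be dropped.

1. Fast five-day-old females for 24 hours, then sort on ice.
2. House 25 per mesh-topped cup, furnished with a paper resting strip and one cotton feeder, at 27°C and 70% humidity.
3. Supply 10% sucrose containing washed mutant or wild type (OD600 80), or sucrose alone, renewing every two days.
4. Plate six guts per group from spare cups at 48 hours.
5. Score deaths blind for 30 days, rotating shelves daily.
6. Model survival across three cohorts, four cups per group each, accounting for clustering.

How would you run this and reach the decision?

I first want to know what, besides infection, could kill these females. Fasting and chilling are stressful, but the sucrose controls share both. Shelf rotation handles incubator gradients, and washing removes spent medium and most previously secreted toxins. None of these should distort the comparison much.

The feeder worries me more. An OD600 of 80 is, very roughly, tens of billions of cells per millilitre, and Serratia marcescens ferments sucrose. Over two days at 27°C, such a slurry could consume much of the sugar, accumulate fermentation products and foul the cotton. That cotton is the only source of food and water in the cup. Treated females could therefore starve or dehydrate while controls drink clean sucrose. The wild type doesn't resolve this, because both strains could spoil their feeders, making a harmless mutant look lethal. Heat-killed cells wouldn't reproduce the fermentation, and a water wick wouldn't replace the sugar.

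Continuous dosing also complicates the gut counts. Bacteria recovered at 48 hours may have just been swallowed. A useful symbiont should persist after dosing stops, and good survival would say little about safe carriage if the mutant had simply been cleared.

I am fairly confident that feeder spoilage risks a false rejection, although I can't predict its size, so I would make two changes. First, I would offer freshly mixed suspensions for only a few hours after the fast, then give every group clean sucrose on new feeders. Second, I would extend gut plating from spare cups to about days 14 and 30. I would continue development if the mutant persists and the survival estimates exclude a meaningful cost relative to sucrose alone, especially if the wild type kills. I would drop it if it still clearly shortens life once the females have clean food.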